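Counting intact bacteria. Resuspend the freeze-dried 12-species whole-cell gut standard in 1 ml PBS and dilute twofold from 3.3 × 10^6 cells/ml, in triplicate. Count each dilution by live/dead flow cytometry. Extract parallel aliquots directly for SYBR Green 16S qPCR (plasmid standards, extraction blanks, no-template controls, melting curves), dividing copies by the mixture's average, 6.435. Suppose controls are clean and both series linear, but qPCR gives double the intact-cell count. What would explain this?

The aliquots were extracted directly, with no wash or treatment to exclude DNA outside intact cells. The flow cytometer's intact gate counts only cells whose membranes keep out the dead-cell dye, whereas qPCR counts 16S genes from intact cells, damaged cells and free DNA alike.

For this to explain a twofold gap, about half the template must come from outside intact cells. That is quite plausible for a freeze-dried preparation, because freezing, drying and rehydration damage membranes while leaving DNA amplifiable. If 3.3 × 10^6 cells/ml were intact, another 3.3 × 10^6 damaged or lysed cell equivalents would bring the qPCR estimate to 6.6 × 10^6 per ml.

The controls cannot reveal this. Blanks detect contamination, and melting curves detect nonspecific products, but this is genuine 16S DNA from the sample. It also dilutes in step with the intact cells, so both series stay linear with a constant ratio between them.

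Look first at the existing flow data. If intact plus damaged events approach the qPCR estimate, damaged cells account for the gap. Run qPCR on a 0.2 μm filtrate to measure free DNA. Then treat fresh aliquots with propidium monoazide and light before extraction, including a heat-killed control to confirm suppression. The estimate should fall toward the intact count. Any remaining excess would point to the conversion from signal to cells, since supercoiled plasmid standards can inflate copy estimates and replicating cells carry extra 16S copies.

The most likely explanation is therefore DNA from damaged and lysed cells. Report the untreated qPCR result as total cell equivalents, and use the flow count for intact bacteria.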